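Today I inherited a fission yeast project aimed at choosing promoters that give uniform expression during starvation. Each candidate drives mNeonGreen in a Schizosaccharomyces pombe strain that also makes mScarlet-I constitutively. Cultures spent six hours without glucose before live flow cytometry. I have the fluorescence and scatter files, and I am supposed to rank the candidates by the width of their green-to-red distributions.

A quick ranking could reject a perfectly uniform promoter because the cells differ in pH. In budding yeast, removing glucose strongly acidifies only part of the population. Despite similar commonly quoted pKa values, mNeonGreen fades in those cells and mScarlet-I largely does not. Rescaling to a control median would leave that false spread intact.

I cannot assume that fission yeast behaves identically, so I will starve constitutive controls for each color. If green splits while red holds, the current ranking is unsafe.

In that case, I will put each candidate in front of mScarlet-I in a strain with no other red protein, and check it under a condition known to activate it. After excluding doublets and dividing cells, I will calculate red height over forward-scatter height. Scatter is an imperfect proxy for expression capacity, particularly in rod-shaped cells, so constitutive red must track it and give a single normalized peak.

Adding pHluorin2 to the red strains will let me compare acidic cells with the rest at four and eight hours. Then I can rank uniformity.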